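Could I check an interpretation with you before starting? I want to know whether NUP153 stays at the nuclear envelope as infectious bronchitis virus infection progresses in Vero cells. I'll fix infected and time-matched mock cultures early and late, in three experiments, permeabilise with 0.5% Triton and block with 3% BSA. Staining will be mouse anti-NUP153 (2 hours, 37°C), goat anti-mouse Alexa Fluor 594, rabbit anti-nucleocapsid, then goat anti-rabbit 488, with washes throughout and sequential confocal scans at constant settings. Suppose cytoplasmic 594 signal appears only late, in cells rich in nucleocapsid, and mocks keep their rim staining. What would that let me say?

The obvious reading is that NUP153 redistributes into the cytoplasm late in infection. Time-matched mocks account for culture age, and the restriction to nucleocapsid-rich cells ties the change to infection.

What gives me pause is that the new signal appears in the very cells that are full of your other antigen. If the anti-mouse 594 also recognised the rabbit primary, abundant cytoplasmic nucleocapsid would look like dispersed NUP153, and mocks wouldn't reveal the mistake because they have no nucleocapsid. But that needs free anti-mouse antibody to meet rabbit antibody, and you apply the 594 and wash it away before the rabbit primary goes on. Any trace that remains or detaches is very unlikely to produce convincing cytoplasmic staining.

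Could it go the other way? The anti-rabbit 488 might recognise the mouse primary, or a spare arm on the bound anti-mouse might capture some rabbit IgG. Either would add green wherever the NUP153 antibody already sits, which you'd see as green rims in the mocks. Neither would put red in the cytoplasm. Both secondaries are from goat, so they have no reason to bind each other, and sequential scanning of these well-separated dyes leaves little room for bleed-through.

So the straightforward reading holds. If the pattern repeats across your three experiments, you can say that NUP153 immunoreactivity accumulates in the cytoplasm of infected Vero cells late in infection. Measure rim and cytoplasmic intensity separately in each cell, using the experiments as your replicates. A weaker rim alongside the cytoplasmic gain supports redistribution away from the nuclear envelope, while an unchanged rim means NUP153 is retained there and a cytoplasmic pool has appeared as well.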